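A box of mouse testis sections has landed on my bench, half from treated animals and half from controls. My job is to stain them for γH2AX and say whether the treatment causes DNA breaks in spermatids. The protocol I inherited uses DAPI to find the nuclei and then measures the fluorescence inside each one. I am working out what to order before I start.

A spermatid's acrosome lies so close to its nucleus that a DAPI outline can include both. Anti-γH2AX might stain it, though that isn't established and labs report different things in round spermatids. Blank no-primary slides and bright sex bodies wouldn't warn me. So I'll order peanut agglutinin, co-stain normal testis and search confocal slices for overlap, stage by stage. Only where I see it will I cut the acrosome, padded for blur, out of my scoring region. Elongating spermatids make real γH2AX too, so I'll match steps between groups.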